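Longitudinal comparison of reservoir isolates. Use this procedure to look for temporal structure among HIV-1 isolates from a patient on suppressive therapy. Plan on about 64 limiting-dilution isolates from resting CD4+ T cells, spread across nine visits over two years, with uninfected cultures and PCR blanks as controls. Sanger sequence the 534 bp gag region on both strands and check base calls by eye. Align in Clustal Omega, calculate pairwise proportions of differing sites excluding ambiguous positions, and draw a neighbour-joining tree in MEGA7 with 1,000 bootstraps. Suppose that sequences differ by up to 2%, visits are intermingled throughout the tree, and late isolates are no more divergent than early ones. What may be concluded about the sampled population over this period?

One thing to consider is whether neighbour joining could have produced the intermingling. It reduces sequences to distances and can resolve near ties arbitrarily, so individual branches may be unreliable. However, to hide real temporal structure it would have to misplace lineages systematically. At 2% divergence or less, you have at most about 11 differences between sequences, repeated substitutions at a site are rare, and uncorrected distances are close to the true ones. The algorithm also knows nothing about sampling dates. Maximum likelihood might rearrange weakly supported branches, but it is very unlikely to sort these isolates by visit. The lack of increasing divergence can also be seen directly in the distances, without any tree.

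The more relevant limit is sensitivity. At a rough rate of a few tenths of a percent per year, a continuously replicating population would gain a few substitutions in this fragment over two years. With 64 isolates, a population-wide shift of that size or replacement by a new lineage should be noticeable. A small replicating minority, or occasional rounds of infection, could be missed with about seven isolates per visit. That limits the scope of the conclusion without reversing it.

You can conclude that the inducible, replication-competent virus sampled from resting CD4+ T cells shows no detectable temporal structure or accumulating divergence in this gag region over the two years. That is the pattern expected of a stable archive maintained by long-lived cells, their proliferation, or both, and it gives no evidence of substantial replenishment by evolving virus. The diversity most likely predates suppression. It does not exclude low-level replication or replication in unsampled tissues, and there is no need to change the tree method.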